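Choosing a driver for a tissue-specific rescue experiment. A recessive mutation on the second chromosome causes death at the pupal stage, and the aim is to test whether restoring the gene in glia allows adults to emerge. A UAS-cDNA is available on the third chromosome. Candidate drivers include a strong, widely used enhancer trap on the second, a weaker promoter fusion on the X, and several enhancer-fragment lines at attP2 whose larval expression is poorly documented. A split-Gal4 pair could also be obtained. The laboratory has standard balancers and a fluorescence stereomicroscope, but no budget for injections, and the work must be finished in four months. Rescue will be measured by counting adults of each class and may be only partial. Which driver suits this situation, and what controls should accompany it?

I would use the strong enhancer trap and recombine it onto the mutant chromosome. Its expression is known, and it gives the best chance of detecting partial rescue. Recombination takes six to eight weeks, much of which you need anyway to build the UAS stock.

Check the map positions first. If the two lie within a few centimorgans, use the X driver, which is worth building in parallel and is also better if strong expression proves toxic. The attP2 lines need characterizing, and split-Gal4 adds crosses for specificity you don't yet need.

Cross driver/mutation females to balancer males and establish 30 to 50 single-male lines, more for close linkage. Test each for failure to complement the mutation and for glial expression with UAS-GFP. Then cross recombinant/CyO to mutation/CyO; UAS-cDNA at 25°C. With homozygous UAS, full rescue makes one third of adults straight-winged.

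Run these controls alongside.

1. Mutants with the driver alone establish the escaper rate.
2. Mutants with the UAS alone reveal rescue by leaky expression.
3. Heterozygotes with both transgenes, compared with siblings lacking the driver, reveal overexpression toxicity.
4. A ubiquitous driver in the mutant tests whether the cDNA can rescue at all.
5. The driver with UAS-GFP, examined in larvae and pupae, reveals expression outside the nervous system. Rescue with the X driver as well strengthens the case for glia.

If possible, use a second allele or a deficiency on one side, so background lethals cannot mask rescue. Count at least 300 adults per cross from three or more uncrowded replicates, and compare against both single-transgene controls with Fisher's exact test.

Keep scoring through day 18, since rescued flies often emerge late, and check for adults stuck in the food. A GFP-marked CyO also lets you rear mutant larvae separately and see whether they develop further even if none emerge.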